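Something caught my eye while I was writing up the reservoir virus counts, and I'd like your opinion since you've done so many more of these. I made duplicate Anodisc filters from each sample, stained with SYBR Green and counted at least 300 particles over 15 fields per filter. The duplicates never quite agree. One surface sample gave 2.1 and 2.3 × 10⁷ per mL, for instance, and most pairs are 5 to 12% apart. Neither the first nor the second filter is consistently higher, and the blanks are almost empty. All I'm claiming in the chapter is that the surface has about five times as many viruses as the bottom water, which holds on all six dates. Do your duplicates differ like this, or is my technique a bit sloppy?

Your technique sounds fine, and those differences are what good duplicates look like. Counting 300 particles carries a random error of about 6% per filter (one over the square root of the count), so the difference between two filters has a standard deviation of about 8% even with perfect handling. Your example pair is 9% apart, and roughly one pair in twenty could exceed 16% by chance alone. The clean blanks and lack of a consistently higher filter are reassuring too.

A fivefold difference on all six dates is far beyond that noise, so there's no need to recount. Average each pair and use the dates as your replicates, since duplicate filters only measure the method's precision. In the methods, you could write, "At least 300 particles were counted over 15 fields on each of two filters per sample, and duplicates typically differed by 5 to 12%."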